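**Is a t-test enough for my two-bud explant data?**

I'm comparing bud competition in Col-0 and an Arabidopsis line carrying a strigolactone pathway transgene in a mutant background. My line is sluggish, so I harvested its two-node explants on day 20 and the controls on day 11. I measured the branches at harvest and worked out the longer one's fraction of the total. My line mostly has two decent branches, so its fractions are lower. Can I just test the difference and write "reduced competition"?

Not yet, because even a convincing difference would leave open whether your two branches grew together or one after the other.

Your fraction is the relative growth index (RGI). It can get close to 1 while one bud dominates, then drop almost to 0.5 if that branch quits and the other catches up. Don't dismiss this as a rare accident. It happens often in some lines combining constitutive strigolactone signalling with other genetic changes, though nobody knows how widespread it is. Harvesting later doesn't necessarily match stages either, as a late starter needn't grow for longer.

I would redo it like this:

1. Measure every bud daily for the whole run. Set up single-node pieces too, so you can see whether your line starts late or quits early on its own.
2. Count a bud as active when it tops roughly 2.5 mm/day, making sure that cutoff splits slow from fast growth in your data. Compute RGI only for explants with an active bud, and give the percentage active separately.
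3. Make one plot per explant, with bottom bud length on x, top bud length on y, and the days joined up. This is the step that answers your question. Buds growing together move up the diagonal, a lone winner stays by an axis, and buds taking turns make an elbow from an axis toward the diagonal.
4. Compare how often each shape appears in each genotype. For the elbows, look at length over time to see whether bud two waited until bud one slowed.
5. If you find elbows, plot daily RGI and look for a rise and fall. You can also compare RGI before the leader stops, but that isn't a validated correction.
6. Present the longest bud's lag and top growth rate separately. Being sluggish doesn't itself prove strong competition.

If your line mainly gives diagonals where Col-0 hugs an axis, write "reduced competition". If it mainly gives elbows, write "sequential outgrowth, consistent with strong inhibition followed by release".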